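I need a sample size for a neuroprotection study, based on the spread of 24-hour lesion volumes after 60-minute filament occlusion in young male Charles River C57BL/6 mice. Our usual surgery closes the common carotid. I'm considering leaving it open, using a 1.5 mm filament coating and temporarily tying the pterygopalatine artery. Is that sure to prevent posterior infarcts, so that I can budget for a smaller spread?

No. The method avoids posterior infarcts in mice like yours, but results differ between labs, so verify it before cutting animal numbers. With the carotid closed, even temporarily, some mice can also infarct the posterior cerebral artery territory, roughly doubling their lesions and widening the spread. Have about 20 existing brains scored blind for hippocampal and thalamic infarcts. If you find them, randomize a pilot between both operations, and switch if they become rarer while cortical flow still drops by more than 80%. Calculate your sample size from the spread measured with the operation you finally choose.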